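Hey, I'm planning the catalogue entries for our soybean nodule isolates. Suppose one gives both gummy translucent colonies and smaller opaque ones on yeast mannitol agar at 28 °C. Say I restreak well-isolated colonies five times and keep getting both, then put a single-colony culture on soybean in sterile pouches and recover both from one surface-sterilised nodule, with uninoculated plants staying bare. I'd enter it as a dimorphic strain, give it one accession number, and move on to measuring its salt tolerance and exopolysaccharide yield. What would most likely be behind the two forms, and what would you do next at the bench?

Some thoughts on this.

Two forms after five restreaks could mean one strain switching its exopolysaccharide production, and soybean bradyrhizobia can certainly give colony variants. But would these tests look any different with two organisms? Streaking purifies only if a colony starts from one cell. Gum can hold cells together, so a well-isolated colony may grow from a mixed clump at every passage. A slow-growing Bradyrhizobium could easily travel in the slime of another rhizobium or a non-nodulating companion.

Does the plant settle it? Bare controls argue against stray nodulators in the pouches, but say nothing about the purity of the inoculum. One nodule can house two strains, including a passenger that cannot nodulate alone, and surface sterilisation spares whatever is inside. Recovering both therefore fits either explanation.

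The persistence is more informative. Ordinary mutational variants should mostly breed true once picked, and a loose contaminant should have disappeared. That leaves rapid reversible switching or physical carryover, and the gum offers a ready means of carryover. The difference matters, because a companion could supply most of the polysaccharide and all the growth at high salt.

I think two organisms travelling together is the likelier explanation, though true dimorphism remains plausible. I would hold the accession number and the assays. Next I would wash and vortex each form in buffer with a little Tween, plate high dilutions on yeast mannitol agar, and incubate for two weeks to catch late colonies. Then I would compare several colonies of each form by 16S and recA sequencing, adding a genomic fingerprint if those match. Different organisms would get separate numbers and separate nodulation tests. I would enter one dimorphic strain only if the forms match genetically.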